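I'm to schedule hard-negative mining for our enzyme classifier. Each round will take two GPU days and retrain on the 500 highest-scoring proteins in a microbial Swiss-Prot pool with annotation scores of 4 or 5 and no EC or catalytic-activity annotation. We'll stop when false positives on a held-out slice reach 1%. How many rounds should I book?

The stopping rule assumes that whatever isn't marked positive is negative. But incomplete marking leaves true cases behind, and a good detector will keep finding them. My hardest negatives could therefore be rich in enzymes. I might spend weeks reaching 1% by teaching the model to miss them.

High annotation scores don't rescue this, since an entry can lack both fields and still record catalysis elsewhere. So I'll book an audit first. Without seeing predictions, I'll grade the pool and held-out slice as enzyme, likely enzyme, uncertain or supported nonenzyme, using current names, families, Gene Ontology terms and cautions. Then I'll compare mean probability and fraction flagged by grade. I'll book rounds only if the held-out rate on supported nonenzymes, with or without the uncertain group, exceeds 1%, and I'll mine only supported nonenzymes.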